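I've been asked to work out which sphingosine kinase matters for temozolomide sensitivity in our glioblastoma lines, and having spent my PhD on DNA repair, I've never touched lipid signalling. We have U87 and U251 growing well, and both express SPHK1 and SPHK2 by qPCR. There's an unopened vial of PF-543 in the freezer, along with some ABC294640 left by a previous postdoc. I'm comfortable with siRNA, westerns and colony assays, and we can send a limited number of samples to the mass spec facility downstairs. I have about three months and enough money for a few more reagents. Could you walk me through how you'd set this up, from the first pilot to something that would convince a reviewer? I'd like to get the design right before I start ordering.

I'd build this on siRNA and colony assays, with inhibitors as support and lipid measurements to confirm target engagement.

1. In weeks 1 to 3, titrate temozolomide from about 5 to 200 µM and blot for MGMT, usually low in both lines. Test two siRNAs per kinase at 10 to 20 nM, aiming for 80% knockdown. U87 forms diffuse colonies, so use six-day cell counts if necessary. Pilot 5% delipidated FBS alongside ordinary FBS, checking growth and temozolomide dose in each, because serum supplies S1P, the kinases' product, and may mask SphK1 loss.
2. In weeks 4 to 7, compare non-targeting, SPHK1, SPHK2 and double knockdowns across temozolomide doses in three independent experiments. Treat 48 hours after transfection and normalise to each knockdown's own plating efficiency. Masking is unproven in these lines, so run a submaximal dose in both sera, plating in complete medium and rinsing before treatment.
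3. In parallel, use PF-543 at 100 to 300 nM in both sera. A micromolar-only response in ordinary FBS doesn't identify the isoform. ABC294640 is weak and also hits SphK1 and dihydroceramide desaturase, so buy a more selective SphK2 inhibitor such as SLM6031434.
4. Spend your mass spec allocation on control and single knockdowns in triplicate, adding inhibitors if possible. Request S1P, sphingosine, ceramides and dihydroceramides. SphK2 loss doesn't always lower S1P, so don't judge knockdown by that alone.
5. In weeks 8 to 12, rescue the strongest phenotype with siRNA-resistant wild-type versus kinase-dead enzyme, and add γH2AX and apoptosis readouts. If it needs delipidated serum, test whether albumin-bound S1P reverses it.

Rescue is what will convince a reviewer, so source those plasmids early. Keep one serum lot throughout, ideally for both sera. If only the double knockdown sensitises, that points to redundancy, and a patient-derived line would strengthen either conclusion.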